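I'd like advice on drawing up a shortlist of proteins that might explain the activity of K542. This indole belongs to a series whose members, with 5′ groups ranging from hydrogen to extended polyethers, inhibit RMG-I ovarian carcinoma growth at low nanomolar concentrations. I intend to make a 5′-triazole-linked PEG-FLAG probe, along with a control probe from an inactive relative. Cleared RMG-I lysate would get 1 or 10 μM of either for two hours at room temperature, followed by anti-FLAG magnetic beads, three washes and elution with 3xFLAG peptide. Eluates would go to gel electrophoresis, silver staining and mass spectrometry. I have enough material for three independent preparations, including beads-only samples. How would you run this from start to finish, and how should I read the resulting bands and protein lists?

Affinity capture needs a probe that still binds while tethered. A linker could block binding, but your series stays potent with extended 5′ polyethers, so that position should tolerate PEG-FLAG.

Prepare cold, non-denaturing lysate with protease inhibitors, and split it equally among active probe, inactive probe and beads alone, matching DMSO. Incubate as planned, capture with enough beads to bind all the probe, wash quickly in the cold and elute. Use MS-compatible silver stain and analyse whole lanes from all three preparations.

Bands shared with controls are background. Shortlist proteins reproducibly enriched over both controls, favouring those evident at 1 μM. These are candidate binders or their partners, to be ranked by free K542 competition and then knockdown.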